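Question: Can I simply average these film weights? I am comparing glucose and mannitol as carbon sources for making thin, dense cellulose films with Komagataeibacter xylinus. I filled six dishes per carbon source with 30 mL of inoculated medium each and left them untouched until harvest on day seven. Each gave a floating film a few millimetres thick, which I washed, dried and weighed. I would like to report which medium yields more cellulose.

Best answer: A static culture builds its cellulose where liquid meets air, so what you harvest depends on whether the film stayed at that surface. When medium is repeatedly added from above, even about 1 mm a day, a floating film can go under and a separate one can start over it. Such cultures need their first film anchored in roughly 1 mm mesh fixed at the starting liquid level.

Your dishes received all their medium at the outset and sat untouched for seven days. Nothing was poured over the films, and ordinary unsupported culture suits the thin, dense product you want.

Go ahead and average them. Provided the films were washed alike and dried to constant weight, divide each dry mass in grams by 0.030 L to get the yield in grams per litre. Report the mean and standard deviation for each carbon source, treating each dish as one replicate. Compare the groups with Welch's t-test, give the difference with its confidence interval, and state that these are seven-day yields.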